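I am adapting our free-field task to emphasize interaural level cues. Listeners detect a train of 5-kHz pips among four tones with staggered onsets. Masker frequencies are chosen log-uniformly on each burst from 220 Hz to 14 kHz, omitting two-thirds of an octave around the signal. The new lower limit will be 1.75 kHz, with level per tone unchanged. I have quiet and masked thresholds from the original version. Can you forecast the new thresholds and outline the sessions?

Thresholds in sparse random maskers depend heavily on whether the listener can hear the signal as a separate object. Most people manage this when the tones scatter over six octaves, but largely fail when they occupy three octaves around the signal, even with the same protected gap. More confusable neighbors may be responsible, although the mechanism is unsettled.

Your usable width drops from 5.33 to 2.33 octaves, so density predicts 10 log10(5.33/2.33), or about 3.6 dB. Plan instead for something like 20 dB.

1. Convert existing thresholds to decibels above quiet. Expect the least masked people to deteriorate most, so that the group bunches together.
2. Measure an energetic reference by placing four tones within a third of an octave of 5 kHz, at your normal level and timing. This is your first estimate of each person's new co-located threshold.
3. Start staircases clearly above that estimate and leave safe headroom. Until you have it, move starting levels and limits up by about 20 dB. Otherwise, tracks may begin below threshold or stick at the ceiling.
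4. Interleave the old and new ranges in the same people, so that practice affects both alike.
5. Add a nine-tone version of the old range. It has about 1.7 tones per octave, like your new masker, and helps distinguish bandwidth from density.
6. Obtain co-located and separated thresholds for each range, and subtract the second from the first to get spatial release.
7. Before interpreting a small release, check whether that person's baseline was already near quiet. Heavy masking does not promise a benefit either, and high-frequency maskers like yours may yield little.

The evidence for 20 dB is thin, so revise the settings after your first few listeners. Expect a smaller shift if you later hold frequencies fixed across bursts, since baseline masking will already be strong, and do not carry the figure over to noise, speech or dense maskers.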